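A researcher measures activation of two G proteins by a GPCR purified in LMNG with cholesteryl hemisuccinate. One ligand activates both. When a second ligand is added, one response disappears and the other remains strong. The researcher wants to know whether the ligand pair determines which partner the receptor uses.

Question 1. What else could explain the disappearance?

Detergent can eliminate one coupling under one ligand condition, even with cholesteryl hemisuccinate present.

Question 2. Why are the surviving responses insufficient reassurance?

They come from the same micelles and cannot reveal what a bilayer would permit.

Question 3. Which experiment separates the explanations?

Repeat the assay in lipid bicelles, testing both G proteins with each ligand and the pair against ligand-free bicelle controls. Recovery means the loss depends on the environment. Continued absence in lipid and in cells supports ligand-directed selectivity.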